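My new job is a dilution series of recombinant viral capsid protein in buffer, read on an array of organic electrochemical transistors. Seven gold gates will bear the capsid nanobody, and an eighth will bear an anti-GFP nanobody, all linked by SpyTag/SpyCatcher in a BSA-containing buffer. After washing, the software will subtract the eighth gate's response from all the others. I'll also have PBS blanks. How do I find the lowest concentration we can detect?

Soaking all eight coupled gates overnight at 4 °C in 1× PBS with 10 nM lysozyme comes first. Otherwise, protein that apparently rinses off still pushes the anti-GFP gate's potential up, BSA notwithstanding. Subtracting that one rise would put the same false drop into seven channels, and I might take their agreement for reproducible binding. My blanks lack the protein needed to expose it. Soaked controls stay much quieter, and soaked sensing gates still detect their target. I'll examine the unsubtracted channels, then look for the lowest concentration that clears the mean control response by three standard deviations.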